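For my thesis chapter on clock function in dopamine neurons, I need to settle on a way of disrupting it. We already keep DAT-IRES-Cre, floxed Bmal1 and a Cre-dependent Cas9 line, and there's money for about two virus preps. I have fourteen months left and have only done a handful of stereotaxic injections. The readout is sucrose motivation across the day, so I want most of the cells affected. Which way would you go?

I'd cross DAT-IRES-Cre to floxed Bmal1, which reaches most dopamine neurons without depending on your injections.

1. Start now. Two generations should give you adults in about six months, so pilot the sucrose task meanwhile.
2. Breed Cre-positive flox/+ mice to flox/flox, and genotype for germline deletion.
3. Aim for about 12 per group, keeping Cre heterozygous. Include Cre-only controls, because the driver lowers DAT.
4. Confirm loss with BMAL1 and TH staining in the first knockouts, since one Cre copy leaves BMAL1 behind with some drivers. Two copies don't always help and would lower DAT further, so fall back on virus if it persists.
5. Test progressive ratio at four counterbalanced times, avoiding food restriction, which shifts rhythms.

The catch is that deletion is developmental and includes the nigra, so measure locomotion too. Save the virus money for Bmal1 and control guide AAVs in DAT-Cre/Cas9 mice, the better route if you later need adult, VTA-specific disruption.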